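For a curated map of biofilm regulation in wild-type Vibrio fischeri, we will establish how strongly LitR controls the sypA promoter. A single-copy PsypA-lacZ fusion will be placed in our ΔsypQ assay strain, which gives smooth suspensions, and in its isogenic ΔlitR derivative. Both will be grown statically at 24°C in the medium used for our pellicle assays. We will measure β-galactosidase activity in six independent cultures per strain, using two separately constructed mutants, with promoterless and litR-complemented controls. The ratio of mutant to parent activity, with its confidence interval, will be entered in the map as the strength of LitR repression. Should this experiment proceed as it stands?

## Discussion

The design handles the usual technical problems well. A single-copy fusion avoids plasmid copy number effects, independent mutants and complementation guard against secondary mutations, and the promoterless control defines background. Six cultures per strain should give a useful interval. The ratio is therefore likely to be sound for the strains measured, and the issue becomes whether it describes the wild type.

Deleting sypQ gives smooth suspensions because it disrupts production of the Syp polysaccharide. As SypQ is a biosynthetic enzyme acting downstream of transcription, its loss might seem neutral for the promoter. Yet these cultures will grow statically in pellicle medium, where that polysaccharide helps determine how the cells live. Cells in a pellicle experience different oxygen levels, local densities and autoinducer concentrations from dispersed cells, and LitR is itself controlled by quorum sensing. Interrupting polysaccharide assembly could also alter envelope signals that feed back on syp transcription.

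Having the deletion in both strains does not necessarily cancel these effects. If losing LitR promotes pellicle formation, any resulting feedback would differ between mutant and parent, and the assay background would remove that difference. Complementation would still succeed, and the confidence interval would give no hint of the bias. Its direction and size are uncertain, but there is a real risk that repression would look stronger or weaker than it is in the wild type.

The experiment should therefore be extended before its result enters the map. The same fusion should be measured in parallel in wild-type and ΔlitR strains with intact sypQ, harvesting whole cultures, dispersing them thoroughly and normalising to total protein, since clumps distort optical density. That pair should supply the map value, with the ΔsypQ ratio treated as specific to its background unless the two agree.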